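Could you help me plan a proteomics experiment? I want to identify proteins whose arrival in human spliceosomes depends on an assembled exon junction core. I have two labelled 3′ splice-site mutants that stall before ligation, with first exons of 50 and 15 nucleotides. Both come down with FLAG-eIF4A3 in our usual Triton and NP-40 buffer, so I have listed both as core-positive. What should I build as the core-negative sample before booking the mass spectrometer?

You probably have it already. The core sits 20–24 nucleotides upstream of the junction, so a 15-nucleotide exon lacks the site. Your buffer preserves a looser association of eIF4A3 with splicing complexes, which makes recruitment look like assembly. Settle the assignments first.

1. Splice both mutants and a normal substrate for about two hours with FLAG-eIF4A3, FLAG-Y14 or tag-only extract present from the start.
2. Divide each reaction without crosslinking. Use your usual buffer for one half, and add 1% Empigen BB to the other for binding and all washes.
3. Digest with proteinase K, extract the RNA and run it beside 12% of the input. Recovery is 0.12 × (pulldown − tag-only background) / input signal.

The locked core withstands Empigen, so both baits should retain normal spliced mRNA and the longer stalled RNA. The short stalled RNA should appear only with eIF4A3 in mild buffer. This pattern rests on one substrate family, so confirm it with yours.

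If it holds, use the short mutant as your negative. Purify the proteomics samples gently, since Empigen may remove the partners you want to identify.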